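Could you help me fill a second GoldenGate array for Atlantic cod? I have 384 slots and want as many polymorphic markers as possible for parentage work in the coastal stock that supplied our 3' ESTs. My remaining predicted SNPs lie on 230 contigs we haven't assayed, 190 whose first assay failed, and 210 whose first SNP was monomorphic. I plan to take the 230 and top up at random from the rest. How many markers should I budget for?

Budget for about 190, but change how you top up. Keep candidates with at least four reads and a minor allele frequency above 25%, then fill the array from untried and failed contigs with equal priority, choosing a different SNP on each failed contig. Both groups give a marker from about half of assays. Previously monomorphic contigs give one from about a third, so a random top-up would spend many slots at three assays per marker when two would do. Use the monomorphic contigs only if filtering leaves you short.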